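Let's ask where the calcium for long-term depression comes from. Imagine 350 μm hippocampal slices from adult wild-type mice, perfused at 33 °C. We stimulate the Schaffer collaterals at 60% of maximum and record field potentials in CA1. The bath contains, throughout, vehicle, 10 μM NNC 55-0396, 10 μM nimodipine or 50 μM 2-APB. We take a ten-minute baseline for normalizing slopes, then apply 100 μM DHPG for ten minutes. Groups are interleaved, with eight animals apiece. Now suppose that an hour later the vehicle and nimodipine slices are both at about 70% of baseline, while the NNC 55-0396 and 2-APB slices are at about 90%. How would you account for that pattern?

DHPG activates group I metabotropic glutamate receptors, which both generate IP3 and depolarize CA1 neurons. Calcium could therefore come from internal stores or through voltage-gated channels. Here depression falls from about 30% to 10% with either the T-type blocker NNC 55-0396 or the IP3 receptor inhibitor 2-APB, while L-type blockade leaves it intact.

Could the blockers simply be changing ordinary transmission? Release at these synapses depends mainly on P/Q- and N-type channels. Moreover, each drug is already present during the baseline, so a steady effect on response size is normalized out, and stimulation at 60% of maximum leaves ample room for depression. To turn a true 70% into 90%, responses would have to drift upward by nearly 30% in both drug groups. A slowly developing block of release would do the opposite and exaggerate the depression. With flat baselines, this is an unlikely explanation.

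Selectivity matters more for naming the source. At 50 μM, 2-APB also inhibits store-operated entry and several TRP channels, so its effect fits IP3-mediated release without uniquely identifying it. The known coupling of these receptors to IP3 nevertheless makes stores a reasonable leading interpretation.

The likeliest account is that full DHPG-induced depression needs calcium entry through T-type channels together with a 2-APB-sensitive process, probably release from IP3-sensitive stores, while L-type channels are dispensable under these conditions. Each blocker removes about two-thirds of the depression, which fits cooperating sources, for example entering calcium sensitizing IP3 receptors, although it does not establish their order. The remaining 10% could reflect incomplete block or an independent component. Because the drugs are present throughout, the result does not separate induction from maintenance. Postsynaptic IP3 receptor blockade with intracellular heparin would help confirm and locate the store contribution.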